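A cleanup step distorts a sample whenever the things being measured differ in their chances of surviving it.

Microbiologists rinse seedling roots before counting the bacteria on them. Strains that grow in thick clumps can lose much of that growth in the rinse, so an excellent coloniser may score no better than a modest one that grows dispersed.

Geneticists tidy their data by keeping only positions read successfully in nearly every genome. Variable positions fail most often, so the tidied population looks less diverse than it is. In both cases, a property of the processing is mistaken for a property of the organism.

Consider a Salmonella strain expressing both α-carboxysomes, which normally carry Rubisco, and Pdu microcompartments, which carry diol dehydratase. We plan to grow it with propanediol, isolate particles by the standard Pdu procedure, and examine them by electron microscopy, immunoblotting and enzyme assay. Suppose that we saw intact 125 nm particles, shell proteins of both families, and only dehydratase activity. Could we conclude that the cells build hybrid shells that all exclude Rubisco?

The claim covers every particle in the cell, while the evidence covers only the survivors of a cleanup, which may be a special subset. The preparation corresponds to the rinsed root or the filtered positions. Rubisco-containing particles, like the clumps and variable sites, go undercounted, so the conclusion does not follow.

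A rinse can be softened and a filter relaxed, but the cause of selection here is unknown, and no adjustment can be assumed to work. Co-expressed carboxysomes and Pdu compartments need not purify together, even with similar diameters and mixed shells. In Salmonella, each established procedure returns its own enzyme activity and none detectable from the other. Divide the culture before breaking the cells, perform both procedures unaltered, and assay each preparation for both enzymes.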